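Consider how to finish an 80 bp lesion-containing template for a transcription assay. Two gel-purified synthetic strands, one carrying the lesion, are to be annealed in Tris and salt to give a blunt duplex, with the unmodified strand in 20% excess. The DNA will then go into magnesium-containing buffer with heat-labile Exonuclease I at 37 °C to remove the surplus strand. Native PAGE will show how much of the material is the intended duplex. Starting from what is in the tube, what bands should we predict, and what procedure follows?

The usual approach is to add Exonuclease I directly, and its flaw appears when templates are made by PCR and bypass with Dpo4 and Vent (exo-). In those reactions, leftover primers and dNTPs can give rise to primer dimers during the digest, according to bench observation that lacks a controlled comparison.

We can work out whether that applies by asking how such a band is made. First, two spare oligonucleotides must pair. Second, a polymerase must extend them, and it needs dNTPs to do so. Third, the extended product persists because Exonuclease I attacks only single strands.

This template is assembled by annealing synthetic strands. The tube contains neither a polymerase nor dNTPs, so the second step is impossible, whichever enzyme drives it in a bypass reaction. That leaves two species to consider. The blunt duplex resists digestion, while the surplus single strand is a substrate. We therefore predict that the 80 bp band will remain and the free strand will be digested.

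Add Exonuclease I directly to the annealed DNA in its magnesium buffer, digest at 37 °C, and heat-inactivate as usual.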